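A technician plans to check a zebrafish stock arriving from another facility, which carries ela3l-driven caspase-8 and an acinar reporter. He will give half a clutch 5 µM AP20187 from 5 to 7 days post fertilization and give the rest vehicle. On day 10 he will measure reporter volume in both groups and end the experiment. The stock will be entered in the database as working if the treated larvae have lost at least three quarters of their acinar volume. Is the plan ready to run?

The question to ask of a day 5 start is whether a small surviving population would spoil the conclusion. That schedule leaves roughly a twentieth of the acinar tissue. This matters when someone needs virtually total loss in order to ask where regrowth comes from, and such work calls for treatment on days 7–9.

Here the stock passes if no more than a quarter of the volume remains, and nothing is being inferred about regrowth. The expected remnant sits comfortably inside that limit. Waiting two more days would add husbandry without changing the database entry.

His readout is also well placed. Day 10 is three days after washout, which gives dying cells time to clear, and the vehicle siblings supply a reference of the correct age. A few fluorescent cells in the treated fish are what a functioning line should show.

He should run the plan as written, divide treated volume by control volume, and record the stock as working if the ratio is 0.25 or less.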